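Can cleaning a sample remove the thing under study? When the kinase aPKC is isolated on beads with its substrate, it probably loses bound ADP. Regulators that seem to work by dislodging ADP then look unimportant. In general, whatever a preparation takes away is easily mistaken for something that was never there.

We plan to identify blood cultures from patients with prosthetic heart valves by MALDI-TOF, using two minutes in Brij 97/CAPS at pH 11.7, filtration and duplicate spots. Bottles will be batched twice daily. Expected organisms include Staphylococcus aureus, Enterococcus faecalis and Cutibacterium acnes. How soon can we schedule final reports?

We also clean before measuring, and risk discarding our target. The buffer corresponds to bead isolation and the bacteria to ADP, except that lost bacteria cannot be reloaded. A same-day schedule could leave C. acnes infections unnamed. Despite its thick wall, this species can fail completely, as Neisseria meningitidis often does, reportedly because lysed cells are lost during filtering. Other laboratories' results are mixed, so check before promising times.

1. Seed blood-containing bottles with each target species, using Escherichia coli as a positive control.
2. Compare direct results with colony identifications, species by species.
3. Offer same-day identification only for species that pass.
4. Subculture untreated broth from every bottle, allowing several days of anaerobic growth for C. acnes.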